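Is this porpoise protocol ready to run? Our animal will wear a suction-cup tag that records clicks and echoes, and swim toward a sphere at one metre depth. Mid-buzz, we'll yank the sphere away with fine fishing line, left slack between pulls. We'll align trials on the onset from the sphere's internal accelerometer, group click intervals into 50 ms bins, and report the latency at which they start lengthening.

Look at where your clock starts: inside the apparatus, at its first disturbance. Any time that passes between that disturbance and a perceptible cue will be counted as the animal's delay.

Your first transient comes from the line tightening and rotating the sphere. Neither does much to the echo, so the porpoise probably has nothing to react to yet. This stage can last around 100 ms, enough to double the latency you report.

Change the alignment before you run. Stack the echo envelopes from successive clicks into an echogram, and put zero at the point of the V, where the sphere stops getting nearer and starts receding. Keep only sharp turns. Don't simply subtract 100 ms, because the lead depends on your rig. Leave the accelerometer in, and use it to measure how hard each yank is.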